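Cell biologists naturally assume that comparing newborn and adult pituitary cells in the same medium is fair. However, the adult recipe suppresses newborn outgrowth, possibly by oversupplying factors those cells already make. Equal conditions can lie unequally far from what each candidate needs.

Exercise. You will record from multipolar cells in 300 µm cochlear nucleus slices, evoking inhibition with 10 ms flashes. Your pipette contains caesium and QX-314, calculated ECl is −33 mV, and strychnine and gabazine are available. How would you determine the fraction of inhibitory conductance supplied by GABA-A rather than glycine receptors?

Solution. Any single holding potential imposes one condition on two candidates, and may disadvantage one. Voltage matches the medium, and the receptor nearer its reversal matches the newborn cells. Near −70 mV, GABA could look severalfold too weak. Unlike growth, though, conductance can be read from a slope across settings.

For unknown reasons, these currents can reverse 10–15 mV apart, with GABA about 30 mV below calculated ECl. Findings vary among laboratories, so locate both reversals in each cell.

Record from −105 to +15 mV in 10 mV increments, in control, strychnine and both blockers. Correct for junction potential and series resistance. The strychnine curve gives GABA, and control minus strychnine gives glycine. Divide GABA's slope at −60 mV by the sum of both slopes.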